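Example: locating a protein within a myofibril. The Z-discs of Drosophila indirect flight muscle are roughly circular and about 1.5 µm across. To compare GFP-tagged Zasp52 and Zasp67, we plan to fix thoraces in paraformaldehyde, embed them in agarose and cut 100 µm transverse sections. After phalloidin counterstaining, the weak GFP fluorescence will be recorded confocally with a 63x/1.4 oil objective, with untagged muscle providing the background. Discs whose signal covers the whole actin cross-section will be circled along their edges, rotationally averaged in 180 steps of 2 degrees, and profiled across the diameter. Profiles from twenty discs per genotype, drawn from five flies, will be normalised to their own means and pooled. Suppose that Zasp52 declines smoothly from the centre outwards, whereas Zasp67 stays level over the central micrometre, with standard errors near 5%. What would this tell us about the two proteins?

Let's draw a disc and ask what rotation does to weak signal. At the edge we average many different pixels, while at the centre we reuse the same few. A chance bright pixel can therefore become a central peak, and one further out can become a faint ring. That could fool us in a single disc. However, noise gives dips as readily as peaks, and its rings fall at different radii in different discs. Pooling twenty discs reduces it roughly four- to fivefold, and what remains is reflected in the 5% standard errors. To invent a smooth decline, it would have to share a direction across many radii and discs in just one genotype, which random noise is very unlikely to do.

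Next we consider blur. Our lateral resolution is roughly 0.25 µm, against a diameter of 1.5 µm. A uniformly labelled disc will have soft shoulders but stay nearly level over its central micrometre, much as Zasp67 does. Blur could produce a dome if the Zasp52 discs were much smaller or only partly in focus, but we selected discs filling the actin cross-section, phalloidin shows their size, and both proteins pass through the same optics. A decline well beyond the 5% errors within the central region is therefore hard to explain optically.

We can conclude that the two tagged proteins have different radial distributions. Zasp52 is concentrated towards the Z-disc core and becomes sparser outwards, whereas Zasp67 is spread about evenly across the central micrometre. Because each profile is normalised to its own mean, we are comparing shapes and learn nothing about relative abundance. Rotation also hides any angular patchiness. The pattern is compatible with different roles or times of incorporation as the disc grows, although these profiles alone do not establish either.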